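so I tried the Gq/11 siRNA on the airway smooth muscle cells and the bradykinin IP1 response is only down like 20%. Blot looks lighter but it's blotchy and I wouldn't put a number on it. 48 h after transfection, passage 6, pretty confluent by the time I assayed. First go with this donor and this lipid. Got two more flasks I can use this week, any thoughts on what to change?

My best bet is incomplete knockdown, since both the lipid and donor are untested and 48 h is often early for Gq/11 protein. Receptor reserve could also hide a decent knockdown if you used a saturating bradykinin dose.

Use the first flask to optimize delivery. Transfect at 50 to 60% confluence without antibiotics, trying 10 and 30 nM siRNA at two lipid amounts, with matched nontargeting controls. Check that your siRNA covers both GNAQ and GNA11, because either can carry the response. Run qPCR for each at 48 h, aiming for at least 70 to 80% loss, and blot at 72 and 96 h. For a cleaner blot, load equal protein, check transfer with a total protein stain, and use fresh blocker.

Use the second flask for the best condition once the qPCR is back, assaying at 72 to 96 h with a full bradykinin curve, roughly 0.1 nM to 1 µM. Include wells pretreated for 30 minutes with 1 µM YM-254890 or FR900359, which should essentially abolish a Gq/11 response.

If mRNA stays high, switch lipid (RNAiMAX is a good choice) or use nucleofection. If mRNA falls but protein remains, wait longer or transfect again at 48 h. If protein is well down and the curve shifts right, that's reserve, so compare responses near the control EC50.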